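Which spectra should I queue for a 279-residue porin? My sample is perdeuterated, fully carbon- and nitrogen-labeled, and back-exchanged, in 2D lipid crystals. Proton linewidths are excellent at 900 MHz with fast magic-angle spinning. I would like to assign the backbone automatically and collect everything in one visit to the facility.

Most people queue the six carbon-matching 3Ds, but at your size overlapping amides make carbon grouping ambiguous, and automation may assign only a quarter despite excellent lines. Book one additional pair now. If short tests show enough signal, run 4D (H)COCANH and (H)(CO)CACONH, which tie CO to CA. Otherwise, run 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which link through nitrogens. Either may double coverage, with little gained from further spectra. Evidence is limited, so compare assignments with and without your pair.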